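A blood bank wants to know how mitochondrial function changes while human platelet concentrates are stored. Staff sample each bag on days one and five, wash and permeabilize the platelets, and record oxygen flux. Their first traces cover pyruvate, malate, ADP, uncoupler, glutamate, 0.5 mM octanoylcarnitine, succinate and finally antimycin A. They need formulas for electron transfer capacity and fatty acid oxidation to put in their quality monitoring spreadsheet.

Each plateau in a sequential titration reflects everything already injected, including any inhibitory effects. In permeabilized human platelets, 0.5 mM octanoylcarnitine can reduce uncoupled flux on NADH-linked fuels, so extra substrate need not bring the rate closer to capacity.

Let C be the uninhibited rate, R the antimycin-resistant rate and f the fraction lost. The readings around the injection are J1 = C + R and J2 = (1 − f)C + R. Therefore f = 1 − (J2 − R)/(J1 − R). Evaluate this in a pilot, using closely spaced readings and a vehicle injection to reveal drift. Only illustrative traces support the effect, so neither its size nor its constancy during storage can be assumed. A positive f does not prove faulty fat oxidation.

Because there is no dependable correction factor, eliminate f by omitting octanoylcarnitine. With pyruvate, malate, glutamate and succinate, capacity E equals the optimally uncoupled flux minus R. Later substrates, notably glycerophosphate, call for renewed uncoupler titration.

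Fat oxidation must then come from a parallel, coupled chamber. Record flux M with ADP and 0.1 mM malate, add octanoylcarnitine and then cytochrome c, and record flux F. The fatty acid contribution is F − M, in which R cancels. You may add the other fuels and uncouple afterward, but verify any claimed maximum against a matching octanoylcarnitine-free run.

It follows that a lone chamber should serve the main endpoint. E must be read before octanoylcarnitine, whereas fat oxidation requires its early addition. Combine them only after paired runs validate doing so.

Two checks complete the method. Both chambers should converge when uncoupled with succinate, glycerophosphate and rotenone, and a gap may reflect inadequate uncoupler. Since rotenone removes the NADH contribution, convergence cannot show that f is zero. Also, E should at least reach the corrected ADP-stimulated capacity P. In healthy platelets, (E − P)/E scatters broadly around a fifth. Clearly negative values point to inhibition, drift or misjudged uncoupler dosing.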